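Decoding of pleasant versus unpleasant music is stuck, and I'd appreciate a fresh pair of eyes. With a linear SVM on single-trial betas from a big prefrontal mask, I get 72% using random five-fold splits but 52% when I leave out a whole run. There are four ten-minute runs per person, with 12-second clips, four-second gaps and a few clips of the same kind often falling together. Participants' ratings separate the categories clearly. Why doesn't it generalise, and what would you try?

The 72% is probably inflated by leakage. With four-second gaps, neighbouring betas share haemodynamic signal and slow noise, and because neighbours often share a label, random splits let the SVM succeed by recognising when a trial occurred. Treat 52% as your current estimate.

To confirm, keep five folds but make them contiguous in time, dropping training trials within about 45 seconds of any test trial. A fall towards chance implicates leakage. If accuracy holds, suspect baseline shifts between runs, and z-score each voxel's betas within each run, provided the classes are roughly balanced.

Keep leaving out whole runs and work on the signal. Re-estimate the betas with GLMsingle or least-squares-separate, then replace the big mask with a few predefined regions, since about 150 trials is little for so many voxels. I'd try ventromedial prefrontal cortex (checking for dropout), insula and ventral striatum. Keep feature selection and tuning inside the training folds. Auditory cortex makes a useful positive control, although success there may reflect acoustics.

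Test accuracy across participants, since a small effect can still be reliable. If it stays at chance, try a univariate model using the ratings, as clear preferences don't guarantee decodable patterns. For future participants, use eight shorter runs with counterbalanced clip order.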